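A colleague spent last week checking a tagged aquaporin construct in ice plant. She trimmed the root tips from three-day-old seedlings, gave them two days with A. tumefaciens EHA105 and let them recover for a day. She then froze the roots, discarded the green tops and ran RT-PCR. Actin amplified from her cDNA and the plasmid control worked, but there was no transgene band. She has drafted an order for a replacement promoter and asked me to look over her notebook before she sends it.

The telling detail is that the green tops went in the bin. EHA105 expresses mainly in the cotyledons of seedlings this young, and their roots stay unstained with a GUS reporter. Trimming the tip increases how many seedlings are transformed without making the root the site of expression. Her controls show that the cDNA and primers worked, but they cannot show that she sampled the right organ.

She should hold the order and repeat the infection, trimming included. After the recovery day, she should excise only cotyledons, blot them and freeze them straight away. Dividing her target tissue mass by the weight of one cotyledon pair gives the seedlings per pool, provided the total fits the column. She should keep the actin and plasmid controls and add a no-RT reaction.

Because this tissue preference is not widely documented, she should also stain whole seedlings infected in parallel with intron-containing GUS under her promoter. Poor staining would point to delivery or the promoter. Blue cotyledons with another missing band would justify examining the construct and assay.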